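At 16,000 × g, clusters of the alpha form of the enzyme CaMKII end up in the pellet. Most beta clusters, I read today, stay in solution, probably being smaller or less dense, and need about 100,000 × g. What I take from this is that a force adequate for one target can make a less responsive one look incapable.

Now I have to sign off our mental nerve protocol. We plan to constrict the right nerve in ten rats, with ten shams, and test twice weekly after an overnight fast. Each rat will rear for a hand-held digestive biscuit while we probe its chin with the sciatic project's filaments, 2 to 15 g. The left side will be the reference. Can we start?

Not yet. The paw is my alpha, the chin my beta, and 15 g my slow spin. Feeding rats withdraw the chin at about 16–32 g on average, possibly because reward suppresses pain, though that's untested. I would log many responsive animals as nonresponders and miss shifts in their thresholds.

I'll order 26, 33 and 40 g filaments, start each up-down run at 8 g, and make sure three baselines fit the range. There's also something the centrifuge couldn't have told me: the uninjured side's threshold can roughly double over three weeks, so an unchanged right side would seem hypersensitive. I'll plot each side against its own baseline and the shams.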